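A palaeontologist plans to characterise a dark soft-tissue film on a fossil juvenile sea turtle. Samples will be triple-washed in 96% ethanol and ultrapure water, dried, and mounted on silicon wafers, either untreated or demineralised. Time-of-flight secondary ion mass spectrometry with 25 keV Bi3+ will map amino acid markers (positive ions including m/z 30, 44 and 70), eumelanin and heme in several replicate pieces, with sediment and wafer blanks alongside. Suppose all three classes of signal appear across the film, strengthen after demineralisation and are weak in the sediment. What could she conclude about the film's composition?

Signals that follow the film, strengthen as mineral is removed and are weak in sediment point to organic matter within the fossil. Could the two nitrogen-containing pigments supply the amino acid markers? Their nitrogen sits mainly in aromatic rings, which favour hydrogen-poor fragments. The markers CH4N+, C2H6N+ and C4H8N+ are hydrogen-rich and form readily from amino acid residues, so the pigments are unlikely to account for strong signals from the whole set. Such small fragments cannot, however, identify a protein or establish intact chains.

She could reasonably conclude that the film contains eumelanin, heme and amino acid-bearing material, consistent with partly mineralised remnants of pigmented, protein-containing soft tissue.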